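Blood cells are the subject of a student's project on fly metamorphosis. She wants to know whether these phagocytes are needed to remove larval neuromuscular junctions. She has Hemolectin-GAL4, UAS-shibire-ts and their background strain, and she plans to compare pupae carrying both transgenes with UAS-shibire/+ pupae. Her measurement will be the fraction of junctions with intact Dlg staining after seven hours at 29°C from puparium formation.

**What must her first round also include?** It needs Hemolectin-GAL4 × background strain, handled identically. Drivers can arrest dismantling unaided while UAS-only animals look normal. The glial driver repo-GAL4 can stall half or more of junctions.

**Can she assume a baseline for her driver?** No. Hemolectin-GAL4 may also cause arrest, but the evidence is sparse, so she must measure it.

**What should she report?** She should give experimental arrest minus the higher control, with an interval accounting for shared animals. If background is high, she should backcross or test Collagen-GAL4, including it alone.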